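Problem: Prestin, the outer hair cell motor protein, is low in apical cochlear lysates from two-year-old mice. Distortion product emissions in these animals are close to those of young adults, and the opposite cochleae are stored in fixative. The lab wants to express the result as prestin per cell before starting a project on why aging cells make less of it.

Likely cause: The lysates may contain fewer outer hair cells. Normal emissions do not justify assuming equal numbers, because an old mouse that hears well can lack half or more of the cells at the place assigned to a test frequency. The apex can be affected first. Losing half the cells could halve total prestin without any change in the survivors.

Remedy: Measure the denominator.

1. Prepare whole mounts from the stored ears and from young mice of the same strain, labeling actin with phalloidin and hair cells with a myosin VI antibody.
2. Count outer hair cells in 100 micrometer fields throughout the region used for lysates, recording distance from the apex. Add fields where loss is patchy. Basal counts cannot substitute.
3. Divide old density by mean young density at matching positions to obtain the surviving fraction.
4. For equal lengths of cochlea, divide the old-to-young prestin ratio by that fraction.

A result near one suggests that cell loss explains the weak signal. Pursue reduced expression if a deficit remains, and confirm it by staining individual cells.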